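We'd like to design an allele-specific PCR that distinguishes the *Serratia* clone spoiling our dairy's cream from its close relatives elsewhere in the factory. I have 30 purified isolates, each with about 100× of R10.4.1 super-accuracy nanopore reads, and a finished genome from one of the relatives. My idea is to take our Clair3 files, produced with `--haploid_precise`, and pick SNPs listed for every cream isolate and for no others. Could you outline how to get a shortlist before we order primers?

Your best markers may be missing from those files. Clair3 sometimes tags a solid SNP as heterozygous, and that option then drops it. If this happens in a few cream isolates, a perfect marker looks inconsistent. If it happens in the relatives, a shared SNP can look specific. If it happens in every carrier, even rechecking all listed sites won't find it. Keeping all heterozygous calls would bring in more false candidates than real ones, so steps 2 and 4 matter most.

1. Map to your finished genome. Confirm that Clair3 used the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
2. Call those alignments independently with PACU or BCFtools.
3. Filter the two outputs separately. Start around 0.8 allele frequency and choose quality limits from each score distribution. Quality 30 and frequency 0.9 are too severe.
4. Pool positions from both callers and all 30 isolates, then tally bases at each in every isolate. Demand a clear majority on both strands, or enter N. Never assume an unlisted site matches the reference.
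5. Where callers disagree, rerun Clair3 without the haploid option. Recover a heterozygous call only if the other caller and the tallies back it.
6. Keep repeats with unique mapping and ordinary depth when defining the clone, although your primers will need unique binding sites.
7. Use Gubbins if recombination is likely, comparing its removals between callers.
8. Compare the callers' actual alleles and trees. Leave conflicting branches unresolved, and check doubtful clone members with Medaka-polished Flye assemblies.
9. Shortlist sites where every clone member has one base and every relative confidently has another.

Evidence for the dropped calls is narrow, the recovery steps are unbenchmarked, and both callers can share basecalling errors. Since assembly sometimes beats mapping, compare both with Illumina on several isolates, and confirm your chosen markers by Sanger sequencing.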